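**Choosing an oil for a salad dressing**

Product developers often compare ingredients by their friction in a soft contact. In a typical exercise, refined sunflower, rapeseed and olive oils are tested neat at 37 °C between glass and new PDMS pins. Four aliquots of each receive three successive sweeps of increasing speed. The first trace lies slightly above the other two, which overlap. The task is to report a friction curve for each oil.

The customary treatment is to drop the opening sweep as running-in and average the rest. Its weakness is the assumption that sliding leaves the sample unchanged. With a semi-solid emulsion, droplets may fuse into a fatty layer that reduces friction to a different extent in each formulation. The opening sweeps of fresh aliquots are then the best record of the product.

Here the samples are neat oils. Each is a single liquid phase with no emulsion to break, and the small initial shift is reasonably attributed to the new surfaces settling. The customary treatment therefore applies.

Exclude sweep one for every aliquot and state that you have done so. At each speed, calculate (μ₂ + μ₃)/2, where μ₂ and μ₃ are the friction coefficients in the remaining sweeps. Take the mean and standard deviation of the four aliquot values, and plot them against the logarithm of speed. Compare the oils at matching speeds and load, counting each aliquot as one replicate.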